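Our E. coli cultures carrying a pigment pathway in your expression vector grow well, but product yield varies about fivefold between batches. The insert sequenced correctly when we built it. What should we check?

I'd suspect plasmid loss or takeover by nonproducing mutants first. Pigment pathways are often a burden, so cells that stop producing outgrow the rest while the culture looks healthy. The original sequencing can't rule that out.

Plate cells from a good and a poor batch with and without antibiotic, and on inducing plates if the color shows. Fewer colonies on antibiotic indicate plasmid loss, while pale resistant colonies suggest mutation. Send those for whole-plasmid sequencing, which catches promoter changes, deletions and insertions. The fix is to use fresh transformants, keep starters short and repress expression before induction, with 0.5% glucose for lac-based promoters. If you use ampicillin, switch to carbenicillin and resuspend the starter in fresh medium.

If the colonies are uniform, look at induction and aeration. Induce at a consistent OD600, around 0.5, with fresh inducer, fill identical flasks to 10 to 20%, and fix the temperature, medium lot and harvest time.

Recovery can also vary, because pigments may degrade or stick to cells. Extract one culture in triplicate, measure both pellet and supernatant, and normalize to OD.

For a quick comparison, grow three fresh transformants alongside three cultures from your current stock. If only the fresh ones yield well, replace the stock. If instability returns, try 25 °C, less inducer or a lower-copy vector.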